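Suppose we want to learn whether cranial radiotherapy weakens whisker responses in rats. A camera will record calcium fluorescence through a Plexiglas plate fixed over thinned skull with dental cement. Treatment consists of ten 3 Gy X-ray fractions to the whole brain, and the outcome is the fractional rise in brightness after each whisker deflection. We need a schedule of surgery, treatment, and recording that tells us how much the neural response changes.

With transmission a and background B, resting brightness is aF₀ + B, and activity adds aΔF. Hence:

Measured response = (ΔF/F₀) × k, where k = aF₀/(aF₀ + B).

An after-to-before ratio therefore equals the biological ratio multiplied by k(after)/k(before). X-rays can degrade the cemented window, lowering k whenever background matters. Sham windows escape exposure, so dividing by their ratio leaves this factor uncancelled.

It follows that we should irradiate first, implant afterwards, and substitute age-matched unirradiated rats, implanted simultaneously, for the baseline. The damage is unquantified and untested in rats, so compare raw brightness and vessel sharpness between groups.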